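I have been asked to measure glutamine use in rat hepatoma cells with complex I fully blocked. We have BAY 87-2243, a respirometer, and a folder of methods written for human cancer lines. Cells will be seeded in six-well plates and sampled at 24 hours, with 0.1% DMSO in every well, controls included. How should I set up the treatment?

The obvious worry is the solvent, but that is matched throughout. What bothers me more is that all my guidance comes from another kind of cell. A working concentration describes a chemical and its circumstances together, so it can fail when either changes. An oxidant dose that only delays bacteria in broth can prevent every colony on agar, probably because scattered cells cannot clear it collectively.

My folder would be the broth recipe here. Complex I inhibitors can shift greatly between models, with this one needing about 1 µM in human lines and 20 µM in mouse melanoma. For rat hepatoma I can only suspect underdosing, which would make glutamine use look less dependent on complex I than it is.

So I'll measure oxygen consumption from 0.1 to at least 20 µM, checking that a 20 mM stock dissolves. I'll optimise the uncoupler FCCP separately, and pick the lowest inhibitor dose that eliminates the uncoupled rate above background. Then I'll test it on matched complex I knockouts, given pyruvate and uridine. If it is specific, their 72-hour growth should be unchanged.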